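A hasty observer would blame faulty transport when an overproduced mutant kinase, fused to green fluorescent protein, piles up at ciliary tips. With a red tag, the pile disappears, possibly because only the green one self-associates. Apparent biology can thus come from the label.

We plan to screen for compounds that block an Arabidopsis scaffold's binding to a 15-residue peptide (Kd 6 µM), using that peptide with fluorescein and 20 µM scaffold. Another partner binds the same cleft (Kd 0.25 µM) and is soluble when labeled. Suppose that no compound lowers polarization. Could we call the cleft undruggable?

No. Everything rests on one tagged stand-in, and tags can introduce associations of their own. Like the kinase, our peptide might collect for reasons unrelated to its job. Insoluble tracer could resist displacement, a suspicion testable by spinning it and measuring recovery. Separately, so much scaffold makes inhibitors look weak. Both would hide hits.

Changing dyes needn't cure weak binding, so change the carrier:

1. Label the tighter partner, and verify solubility and Kd in screening buffer.
2. Mix 20 nM tracer with 0.26 µM scaffold.
3. Titrate the original peptide, unlabeled, to 120 µM, requiring a fall toward free-tracer polarization.
4. Screen with that positive control, and confirm hits against the original peptide by pull-down.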